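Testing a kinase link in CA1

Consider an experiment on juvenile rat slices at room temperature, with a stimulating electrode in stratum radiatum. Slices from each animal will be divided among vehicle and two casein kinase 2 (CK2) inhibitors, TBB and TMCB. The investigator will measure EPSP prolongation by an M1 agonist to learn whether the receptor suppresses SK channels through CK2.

Both inhibitors prolong EPSPs before any agonist is added, and TBB does so even with SK channels blocked. Normalizing after incubation conceals the change. Laboratories report differing outcomes, so compare unscaled baseline decay across all three groups.

TBB can also seemingly eliminate the agonist's EPSP effect, although somatic SK current still falls by around half. Therefore record tail currents at baseline, in agonist and in apamin, and subtract the apamin-resistant part. Infer a CK2 requirement, for the soma only, when the inhibitors preserve the current that the agonist suppresses in vehicle.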